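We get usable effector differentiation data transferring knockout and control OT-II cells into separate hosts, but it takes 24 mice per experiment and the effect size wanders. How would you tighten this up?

Co-transfer both populations into the same hosts, so each mouse has its own control. Six to eight recipients usually suffice.

1. Use distinguishable, age- and sex-matched donors, such as CD45.1/2 controls and CD45.2 knockouts into CD45.1 hosts.
2. Sort naive cells, mix equally and measure the input ratio by flow.
3. Transfer a fixed number, around 20,000 to 50,000 total, since precursor frequency alters differentiation. Immunize the next day from one antigen batch.
4. Compare differentiation within each host, and normalize recovery to input.
5. Repeat with three independent donor pairs, swapping markers if possible.

Keep a small separate-host experiment if the gene might act through secreted factors, because control cells could rescue the knockouts. If instead the controls falter only when mixed, lower the knockout share, since a shortage of shared cytokine, such as IL-4 in Th2 responses, may mask an intrinsic defect. If one population vanishes after a week or so, check for rejection with a control-versus-control transfer.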